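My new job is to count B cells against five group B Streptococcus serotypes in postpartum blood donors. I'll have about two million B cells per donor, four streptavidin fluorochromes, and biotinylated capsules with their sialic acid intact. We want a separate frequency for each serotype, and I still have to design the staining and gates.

Rarity is the first thing anyone would fret over, but two million cells should give about twenty events even at one per 100,000. What bothers me is naming cells from a staining rule alone, because unexamined populations can satisfy the same rule. In sex-reversing mouse gonads, the rule for ovarian granulosa cells also takes in a separate supporting-like population.

My impostors would be B cells that bind capsule without a matching antigen receptor, probably using Siglecs to hold its sialic acid. I'd overstate the donors' specific cells. A dump channel would leave them in, and neither a streptavidin decoy nor a second colour rejects cells binding the sugar itself.

Of the targets tested so far, Siglec-9 is the best to block. After surface staining I'll add anti-Siglec-9 at 10 µg/mL, trying 15–20 minutes on ice, and then the multimers. Four colours give six pairs, so five will identify serotypes and the spare will measure background. A cell counts only if it carries its assigned pair and neither remaining colour.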